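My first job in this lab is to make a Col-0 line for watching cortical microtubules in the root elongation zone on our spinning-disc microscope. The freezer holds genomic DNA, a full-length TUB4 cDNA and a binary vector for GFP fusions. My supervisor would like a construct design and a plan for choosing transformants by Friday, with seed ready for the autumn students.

The decision that matters most is which version of tubulin I clone. Native-promoter GFP-TUB4 with a wild-type coding sequence labels aerial microtubules, yet remains cytosolic in roots. That pattern recurs across transformants, so extra screening is unlikely to rescue it. The 35S promoter brings poorer seedling growth and survival.

I will use T166A, which strongly promotes incorporation into root microtubules. The destabilizing kinase NEK6 phosphorylates Thr166 in vitro, and escaping phosphorylation probably explains the benefit, although this is unproven in plants.

1. I will amplify about 1.5 kb upstream of the TUB4 start codon as the promoter.
2. I will fuse GFP to the N-terminus of the full-length cDNA. It needs no introns or special linker.
3. I will change Thr166 to alanine, numbering from tubulin's first methionine, and sequence the clone. Other changes will not do, because T166D acts like wild type, while S314D and T366D send the fusion into the cytoplasm.
4. I will inspect about ten independent lines in the elongation zone itself, ideally beside a wild-type fusion. I want crisp filaments with little background. Good cotyledon images cannot settle this.
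5. I will draw a line across each cell and divide the number of filament crossings by its length. Intensity peaks should coincide with an independent microtubule label. If a cell looks diffuse, antibody staining will show whether microtubules are absent or merely unlabelled.
6. I will measure root elongation, skewing and cell-file twisting against untransformed Col-0. Some markers cause helical growth, and the normal growth reported for this one is a qualitative observation.

The seed will go out with two cautions. Anyone measuring catastrophe or shrinkage should first compare against another marker, because normal dynamics are not established. Anyone studying NEK6 or tubulin phosphorylation should avoid relying on this line alone, because it lacks a candidate regulatory site in the tagged tubulin.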